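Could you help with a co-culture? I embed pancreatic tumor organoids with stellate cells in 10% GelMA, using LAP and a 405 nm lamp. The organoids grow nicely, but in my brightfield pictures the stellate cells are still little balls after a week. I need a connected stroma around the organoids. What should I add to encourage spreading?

The usual first move is to add an activating factor such as TGF-β, but that cannot help cells that are dying. Run a live/dead stain first. LAP with light can kill stellate cells under conditions that organoids tolerate, most likely through radicals, so healthy organoids offer little reassurance.

For your next batch, give the stellate cells 5 mM N-acetylcysteine, from a neutralized stock, in medium for their last two hours at 37 °C before harvest. It scavenges radicals and supports glutathione synthesis. The organoids can skip this step. Rinse three times with PBS, because antioxidant carried into the gel can interfere with setting. Then harvest, suspend at one million stellate cells/mL in the gel mixture with your organoids, and cure straight away. Try 0.1 mg/mL LAP and 660 mJ/cm², aiming for the least of each that gives your required stiffness.

Make matching gels without pretreatment, and stain both sets on day 7. Expect better survival and branching networks, though some cells will still die. Benefits beyond a week are unestablished, so keep checking viability if you culture longer.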